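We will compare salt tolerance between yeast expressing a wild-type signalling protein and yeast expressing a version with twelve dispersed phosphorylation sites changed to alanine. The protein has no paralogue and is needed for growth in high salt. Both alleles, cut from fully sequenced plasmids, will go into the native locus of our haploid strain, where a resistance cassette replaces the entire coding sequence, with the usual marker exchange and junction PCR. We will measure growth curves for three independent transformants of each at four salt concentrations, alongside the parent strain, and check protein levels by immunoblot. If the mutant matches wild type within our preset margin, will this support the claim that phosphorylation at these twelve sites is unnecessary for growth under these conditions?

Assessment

Could a transformant pass junction PCR while lacking some of the twelve substitutions? That happens when an incoming allele recombines with a resident copy between the mutated sites, leaving a partly wild-type gene that grows normally. Here, though, the resistance cassette has replaced the entire coding sequence. The only homology to the locus lies in the flanks, so crossovers must occur outside the sites and bring in all twelve together. The fragments come from sequenced plasmids, and the strain is haploid with no paralogue, so I see no source of wild-type sequence or substitute activity.

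Does the marker exchange change anything else? It could affect local expression or growth, but both alleles enter the same locus by the same route, so any such effect is shared. The immunoblot would also reveal whether extra mutant protein was compensating for reduced activity. A chance suppressor arising during transformation is unlikely to appear in three independent isolates.

What about the alanines themselves? They remove hydroxyl groups as well as phosphorylation, and twelve changes could disturb folding or binding. That would make a growth defect ambiguous. The proposed inference concerns normal growth, however, and a protein that works without those hydroxyls does not need phosphate on them. Might other residues be phosphorylated instead? They might, but the claim covers only these twelve sites.

Could the salt conceal a difference? It imposes both osmotic and ionic stress, and a dose that was too mild or lethal would make every strain look alike. But there are four concentrations, and the parent lacks a protein needed in high salt, so its curves will show where growth actually depends on that protein. The preset margin then gives a match a definite meaning.

Yes, I am confident that a match within that margin would support the claim that phosphorylation at these twelve sites is unnecessary for growth under the tested conditions. The construction and controls fit that conclusion, and the experiment should go ahead as planned.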